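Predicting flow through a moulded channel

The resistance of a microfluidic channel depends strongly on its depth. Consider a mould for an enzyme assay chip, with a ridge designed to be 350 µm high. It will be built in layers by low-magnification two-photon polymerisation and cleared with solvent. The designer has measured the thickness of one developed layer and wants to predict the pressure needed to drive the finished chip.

The pressure calculation requires a ridge that keeps its height through development. Overlap alone does not ensure this: one layer's thickness may exceed the safe spacing about fivefold, leaving widely spaced stacks shortened, buckled or detached. Stronger or slower exposure should not be relied on to repair them. Because the ratio is not universal, develop 350 µm blocks at spacings extending below one tenth of that thickness and measure them in profile. Use the coarsest spacing that reproducibly retains the intended form, economising through scan speed. Then calculate pressure from the developed mould's measured dimensions.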